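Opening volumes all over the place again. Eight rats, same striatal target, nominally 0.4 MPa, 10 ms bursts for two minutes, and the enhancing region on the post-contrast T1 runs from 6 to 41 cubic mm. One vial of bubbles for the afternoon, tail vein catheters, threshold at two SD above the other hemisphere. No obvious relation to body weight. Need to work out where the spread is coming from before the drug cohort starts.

My best bet is the bubbles, since they decay over an afternoon and float within minutes. I'll plot volume against treatment order first, as a decline would implicate the vial. Either way, I should resuspend before every draw, dilute freshly, and fix the delay to sonication.

Next come the catheters. Weak muscle or pituitary enhancement in the low rats would suggest a bad line, so I'll confirm flashback and flush the dead space.

Shifted or misshapen spots would point to coupling or skull angle, calling for fresh degassed gel and a level head. I'll also reanalyze with a fixed percentage threshold, because two SD moves with noise.

Then I'll run four rats with those fixes and identical scan timing. If the spread persists, I'll adjust pressure per animal using cavitation feedback.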